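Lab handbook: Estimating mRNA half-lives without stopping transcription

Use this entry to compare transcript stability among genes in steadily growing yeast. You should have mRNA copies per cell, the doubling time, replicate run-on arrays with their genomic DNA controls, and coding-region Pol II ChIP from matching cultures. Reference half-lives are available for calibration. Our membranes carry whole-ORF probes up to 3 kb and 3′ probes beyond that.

1. Divide run-on by same-membrane genomic DNA to remove probe differences, then normalize and average.
2. Standardize both assays' log2 values over shared genes so that they are comparable. Record the run-on mean and standard deviation (SD).
3. Fit lowess curves against length for each assay within each probe class, starting with a 20% span. Merely closing the 3 kb step leaves run-on's excess slope, making short transcripts seem too unstable.
4. **Remove that excess wherever the curves differ.** Set bias = run-on curve − ChIP curve and rate = 2^[(run-on z − bias) × SD + mean]. Later scaling cannot repair this distortion.
5. For absolute units, scale against roughly 2,000 genes with the highest values of copies × ln2 × (1/reference half-life + 1/doubling time).
6. Solve 1/half-life = rate/(copies × ln2) − 1/doubling time, which allows for dilution by growth.
7. Compare with independent half-lives across lengths, because the correction's support comes from one platform. It trusts ChIP's trend, and the rates assume uniform elongation speed.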